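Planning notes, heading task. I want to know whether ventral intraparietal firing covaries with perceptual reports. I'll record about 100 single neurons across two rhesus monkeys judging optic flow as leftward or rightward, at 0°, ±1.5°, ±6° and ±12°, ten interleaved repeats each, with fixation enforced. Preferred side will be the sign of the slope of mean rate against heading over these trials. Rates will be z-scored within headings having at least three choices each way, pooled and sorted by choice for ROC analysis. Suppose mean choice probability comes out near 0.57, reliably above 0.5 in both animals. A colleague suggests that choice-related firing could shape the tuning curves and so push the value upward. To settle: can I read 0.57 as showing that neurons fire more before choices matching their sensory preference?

No. The 0.57 indicates choice-related firing, but not that it matches sensory preference. My colleague is right.

Rightward headings produce mostly rightward choices. A neuron with no heading tuning that fires more before rightward choices will therefore have a positive slope, be labelled right-preferring and score above 0.5. A left-choice neuron gets the opposite label and also scores above 0.5, so the errors accumulate, in both monkeys. Z-scoring within headings cannot repair a label already assigned.

Is this big enough to matter? A value of 0.57 corresponds to a choice difference of roughly a quarter of a standard deviation. Strongly tuned cells would keep their labels, but over just ±12° many cells may have shallow slopes, and mislabelling a subset with strong choice signals could supply the whole excess.

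I'll define preferred side in a separate passive fixation block and recompute choice probability. As a cross-check, I'll fit heading and choice together, estimating the two coefficients from separate trials. I'll claim alignment only if it survives.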